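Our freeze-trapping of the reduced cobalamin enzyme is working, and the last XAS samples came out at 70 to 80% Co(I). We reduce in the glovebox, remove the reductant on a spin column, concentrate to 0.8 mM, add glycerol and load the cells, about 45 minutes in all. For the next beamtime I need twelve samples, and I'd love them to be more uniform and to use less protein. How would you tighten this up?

I'd move the concentration and glycerol steps ahead of the reduction, so that Co(I) only has to survive loading and freezing. Much of your scatter probably comes from oxidation during those 45 minutes, and much of the protein loss from the column and concentrator.

Prepare one pooled stock in the final buffer with 20 to 30% glycerol, at about 0.9 mM to allow for dilution, and let it become fully anaerobic. Split it into single-sample aliquots. Reduce each from a concentrated stock on a staggered timetable, using your established reduction time, then load and freeze at a fixed interval, ideally within five minutes. Run a small pilot first, because reduction may be slower in glycerol and you'll need to maintain the excess over cobalt.

If the experiment allows it, leave the reductant in, which saves a step and holds the Co(I) level up. A few millimolar Ti(III) citrate, for example, doesn't interfere with the cobalt edge, although it adds some background fluorescence. If the reductant must go, start at about 1.1 mM and make a small spin column, equilibrated in anaerobic glycerol buffer, your last step. Check recovery and reductant removal once, and work in batches of three or four. If the protein won't tolerate that concentration, keep your present order and process one pooled batch, kept cold. If you're in Tris, it can hasten the loss of protein-bound Co(I) during that wait, so compare an aliquot in phosphate at the same pH. Switch only if it helps your enzyme, and keep the glycerol, which limits phosphate's pH drop on freezing.

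The biggest protein saving may be the cell, so ask the beamline for the smallest one that the beam fits comfortably. Twelve 40 µL samples at 0.8 mM need about 0.4 µmol, against 1.4 µmol for 150 µL cells. I'd cut volume before concentration, since halving the concentration can quadruple the counting time.

Bring cells, tips and glycerol into the box several days early, and practise bubble-free loading with glycerol buffer. Make two spares, and check the leftovers from each aliquot by UV-visible spectroscopy in a short-path cell at the moment of freezing, so you can rank the samples before spending beamtime on them.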